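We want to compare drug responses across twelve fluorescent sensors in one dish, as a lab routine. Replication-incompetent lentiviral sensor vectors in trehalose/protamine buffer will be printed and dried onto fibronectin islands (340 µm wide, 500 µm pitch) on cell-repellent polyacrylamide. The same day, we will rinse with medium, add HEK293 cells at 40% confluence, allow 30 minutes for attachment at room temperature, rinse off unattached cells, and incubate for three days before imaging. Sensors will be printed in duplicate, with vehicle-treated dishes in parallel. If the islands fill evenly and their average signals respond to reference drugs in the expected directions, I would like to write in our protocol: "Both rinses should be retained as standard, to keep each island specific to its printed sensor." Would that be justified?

The sentence claims that islands are specific to their printed sensors and that both rinses help keep them so. Each claim needs a route by which the proposed observations could have shown otherwise.

Cell migration between islands is limited by the 160 µm of repellent polyacrylamide, and replication-incompetent vectors cannot spread through successive rounds of infection. Neither feature, however, prevents the printed virus from moving before it enters a cell.

Trehalose dissolves readily, so the first rinse rehydrates every spot under one shared liquid. It may remove loose virus, but it may also sweep that virus across neighbouring islands, where fibronectin and protamine could help retain it. Its net effect could be protective, negligible or harmful, and it may also reduce the dose on the intended island. The second rinse has a clearer purpose, since unattached cells could pick up virus and settle elsewhere over three days. Even so, it cannot undo transfer that occurred during the first rinse or the 30-minute attachment period.

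The proposed readouts would not reveal such mixing. Even filling reflects adhesion, whichever vector the cells receive. An island with 80% correct cells and 20% expressing other sensors would probably still respond in the expected direction, while its amplitude or kinetics could be distorted. Averaging hides those cells, particularly when sensors share fluorophores. Duplicates and vehicle dishes undergo the same rinses and could carry the same contamination. Moreover, no dish omits a rinse, so even perfectly pure islands would not show that both were responsible.

The statement is therefore not justified by these results. Before fixing the protocol, print two distinguishable fluorescent vectors in a checkerboard with some virus-free islands, and compare both rinses, each alone and neither. Score correct and wrong-colour cells individually on day three, and retain each rinse for specificity only if it reduces the wrong-colour fraction while leaving adequate expression.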